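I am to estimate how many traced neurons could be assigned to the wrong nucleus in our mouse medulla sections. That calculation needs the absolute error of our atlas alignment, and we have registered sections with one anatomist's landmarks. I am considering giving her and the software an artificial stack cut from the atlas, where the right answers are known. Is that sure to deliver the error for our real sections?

No. It separates the errors on the artificial stack only.

I still need it. Target registration error (TRE), the distance from registered landmarks to her marks, includes her placement error, and marking again cannot expose a consistent bias. In accurately registered, simulated mouse hindbrain, an expert's error can be about four times the algorithm's. If our tissue behaves similarly, using TRE would make me doubt many correctly assigned neurons.

I'll reslice the atlas obliquely at our spacing, add small rotations, shifts, real registration warps and contrast changes, and save the transforms. Blind to those, she will mark 20 scattered landmarks, the same ones as in our brains. After registering that stack, I'll report her error and the algorithm's against the truth, beside combined TRE. The algorithm's figure is probably optimistic, since an atlas copy may be easier to register.

If her simulated error resembles real TRE, we are probably near her limit and should try better landmarks. Meanwhile, I'll base a provisional count on real TRE and label it as resting on combined error.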